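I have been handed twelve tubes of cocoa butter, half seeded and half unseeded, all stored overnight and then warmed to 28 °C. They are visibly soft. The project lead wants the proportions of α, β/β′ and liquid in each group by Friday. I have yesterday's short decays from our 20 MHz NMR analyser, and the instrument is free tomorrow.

My first thought is one curve per phase, but a lone sinc would probably miss some β/β′ signal, which the Gaussian would count as α. With so little solid, I could name the wrong main polymorph.

I'll therefore collect new data tomorrow: about 100 µs of free induction decay, then CPMG echoes until the oil signal dies away.

I must keep α narrow, allowing only 20 Gaussians, exp[−½(t/T)²], evenly spread across 11–13 µs. I'll broaden β/β′ to include 40 terms exp[−½(Bt)²]·sin(At)/(At), evenly spread across A = 0.145–0.190 rad/µs, plus 100 exponentials across 17–45 µs. Semisolid gets another 100 across 50 µs–2 ms, and liquid gets 100 across 2 ms–1.2 s. All my exponential grids will be logarithmic.

I'll settle B first by minimising residuals on properly tempered butter, anticipating 0.060–0.067 µs⁻¹. Then non-negative least squares gives the amplitudes, which I'll total by class and normalise, keeping semisolid apart.

These are approximate fractions with thin validation. I won't trust differences of a few points, and I'll request diffraction for both groups.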